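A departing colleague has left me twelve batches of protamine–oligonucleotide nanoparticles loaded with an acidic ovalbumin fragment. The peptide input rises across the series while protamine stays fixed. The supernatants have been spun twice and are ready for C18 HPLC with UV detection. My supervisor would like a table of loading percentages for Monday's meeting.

The natural first move is to dilute pure peptide, draw a line and read off the supernatants. But those standards would lack protamine, which is just when an acidic peptide is most liable to hang back in the HPLC and appear in the following chromatogram. My high-input batches may have little protamine left over too. Weak standard peaks would make loading look too low, and extra organic solvent might not rescue them.

Instead I'll treat all twelve supernatants and my standards (four levels, two independent preparations) identically: 190 µL of solution meets 10 µL of protamine at 1.5 mg/mL. With undiluted concentrations on the calibration axis, my table entries are 100 × (1 − supernatant/input).

The resulting 75 µg/mL is only a starting point, supported qualitatively by one peptide–instrument pairing. My first runs will be the top standard with and without it, each chased by protamine alone to reveal carry-over. I'll use more unless spiking clears that blank and areas plateau across my protamine range. Then I'll confirm clarity, peak separation and recovery in one batch's supernatant.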